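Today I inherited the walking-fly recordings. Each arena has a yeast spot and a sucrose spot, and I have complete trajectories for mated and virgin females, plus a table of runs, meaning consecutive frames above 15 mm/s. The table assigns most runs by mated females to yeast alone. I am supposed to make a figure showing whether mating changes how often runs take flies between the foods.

I can't read “yeast alone” as staying at yeast. Those frames cover only the quickest stretch, and a fly could have left sucrose below the cutoff. I'll return to the trajectories, include a second before and after each run, and score yeast, sucrose, both or neither again. That margin may not suit flies, so I'll check it against speed traces and video. My figure will compare the groups under both scorings, with the original showing where they hurry and the longer one showing where they travel.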